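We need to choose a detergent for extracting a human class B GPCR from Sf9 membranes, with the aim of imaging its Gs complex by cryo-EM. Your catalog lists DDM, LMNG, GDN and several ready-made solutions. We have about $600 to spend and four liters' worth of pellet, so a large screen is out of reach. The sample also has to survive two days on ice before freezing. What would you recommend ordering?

I'd order LMNG and cholesteryl hemisuccinate (CHS), ideally as a ready-made 10:1 solution, since CHS is tedious to dissolve. LMNG dissociates slowly from the receptor, which suits two days on ice, and has a strong record with class B Gs complexes. Get at least 1 g of LMNG, enough for about 150 mL of extraction plus purification, and put any remaining money toward a small pack of GDN.

Form the complex in the membranes first, using saturating agonist (typically 1 to 10 µM peptide), 10 µg/mL Nb35 and 25 mU/mL apyrase. Extract for two hours at 4 °C in 0.5% LMNG with 0.05% CHS, in 20 mM HEPES pH 7.4, 100 mM NaCl and 2 mM magnesium chloride. Wash in 0.01% LMNG with 0.001% CHS, then run SEC in 0.00075% LMNG, 0.00025% GDN and 0.0001% CHS. Keep agonist in every buffer.

If GDN breaks the budget, LMNG/CHS alone often works well. DDM/CHS is the cheaper option for large extraction volumes, but exchange into LMNG on the resin.

Try one liter first, and rerun an aliquot on SEC after 48 hours on ice. If the complex dissociates, increase agonist and Nb35 before changing detergent. Concentrate to 3 to 5 mg/mL just before freezing.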